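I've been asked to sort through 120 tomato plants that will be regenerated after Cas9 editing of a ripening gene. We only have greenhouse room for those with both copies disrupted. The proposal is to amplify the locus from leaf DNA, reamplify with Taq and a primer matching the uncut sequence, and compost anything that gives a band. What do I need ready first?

Composting is irreversible, so a band has to mean what we think it does. A primer can tolerate a small indel in ordinary 1.5 mM MgCl₂ mix, which would cost me good plants.

I have two adjustments available. Annealing at 62–65 °C for 16–30 cycles is sufficient at several plant loci, while 0.8–1.0 mM MgCl₂ shuts out most cut-site indels at mouse loci. Laboratories don't all see the same thing, so I'll try both here.

That means preparing first-round products from the parent variety, a sequenced one-base mutant, and a 99:1 blend of mutant and parent. One set goes across a temperature gradient in our normal mix, including Tm +4 °C. Another goes into magnesium-free buffer supplemented from 0.75 to 1.5 mM, closely spaced below 1.0, with dNTPs unchanged.

I need the mutant lane empty and the blend visible on repeat runs. If heat alone achieves that, I'll keep our mix. Otherwise I'll use the magnesium level that does, or sequence if neither works. Plants that screen negative get sequenced, and those with two frameshifts get the greenhouse.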